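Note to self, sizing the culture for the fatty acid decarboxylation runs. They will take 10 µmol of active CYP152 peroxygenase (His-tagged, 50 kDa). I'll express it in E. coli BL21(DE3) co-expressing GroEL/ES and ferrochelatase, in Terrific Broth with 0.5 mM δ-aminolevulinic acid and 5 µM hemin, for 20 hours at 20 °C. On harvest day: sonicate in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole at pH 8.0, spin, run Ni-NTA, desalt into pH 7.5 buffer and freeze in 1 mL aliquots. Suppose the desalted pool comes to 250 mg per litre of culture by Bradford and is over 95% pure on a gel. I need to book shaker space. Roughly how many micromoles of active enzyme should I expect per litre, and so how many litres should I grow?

At 50 kDa, your 250 mg is 5 µmol of polypeptide per litre, so two litres would suffice only if essentially every molecule were active. Neither Bradford nor the gel distinguishes heme-loaded enzyme from apoprotein, and Ni-NTA collects both.

Your handling gives little cause for concern. Imidazole can coordinate the heme iron, but binding is reversible and you are desalting. Expression at 20 °C with GroEL/ES favours folding, and the gel argues against much chaperone contamination. Purification losses are already counted.

Could heme precursor run short? The hemin supplies at most 5 µmol per litre, and BL21(DE3) takes it up poorly. However, at eight molecules per heme, your aminolevulinic acid could provide about 60 µmol per litre, so precursor is ample.

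That leaves the expression level itself. With weak expression, heme synthesis keeps up but you get little protein. With very strong expression, extra polypeptide can outrun heme synthesis and add mass without activity. Typical shake-flask yields of loaded P450 run from a few tenths to a few micromoles per litre, so your 5 µmol lies where incomplete loading becomes a real risk. Ferrochelatase and slow expression work in your favour, and loading may prove nearly complete, but they do not guarantee it. Your figures cannot establish occupancy, and two litres leaves no margin even for Bradford error.

I am confident that about 5 µmol per litre is the ceiling, and much less sure how close you will come. Budget on roughly 3 µmol of active enzyme per litre, as a cautious allowance rather than a measured yield, and grow four litres, which meets your target even at 50% loading. Before committing the pool to reactions, quantify a thawed aliquot by its reduced CO difference spectrum and dose from that value.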